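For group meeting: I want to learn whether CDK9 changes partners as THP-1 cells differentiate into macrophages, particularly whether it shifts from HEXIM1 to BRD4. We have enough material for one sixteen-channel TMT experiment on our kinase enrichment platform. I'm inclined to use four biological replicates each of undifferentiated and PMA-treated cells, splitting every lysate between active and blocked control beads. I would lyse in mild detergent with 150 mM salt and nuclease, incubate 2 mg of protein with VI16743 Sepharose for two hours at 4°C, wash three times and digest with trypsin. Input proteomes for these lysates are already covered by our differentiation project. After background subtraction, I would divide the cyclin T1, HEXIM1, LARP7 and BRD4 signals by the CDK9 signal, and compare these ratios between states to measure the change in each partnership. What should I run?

We are asking a platform built to collect kinases to deliver their complexes intact and in proportion. Nuclease is harmless when only the kinase matters, but HEXIM1 holds CDK9 and cyclin T1 through 7SK RNA, which also carries LARP7. If ours is Benzonase or similar, we will very probably dismantle that complex in both states, and the released CDK9 then has two hours to find BRD4. We could get reproducible ratios describing what happened in the tube. Simply omitting nuclease risks leaving chromatin-bound BRD4 in the pellet at 150 mM salt, so we still want DNA digested.

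Would the beads work once the RNA is protected? They need an accessible ATP site, and HEXIM1 inhibits CDK9 by engaging its catalytic cleft. We can't be sure how much that hinders VI16743, but we risk preferentially capturing active CDK9, and dividing by CDK9 cannot restore a pool we never collected. BRD4 might also arrive with another kinase or bind the ligand directly, as bromodomains sometimes do. Blocked beads would reveal neither problem, because they only measure sticking to the matrix.

Other worries look smaller. PMA may change how much HEXIM1 or BRD4 the cells contain, but the input proteomes will show that. TMT compression should mostly shrink differences, and four replicates per state are reasonable for a substantial shift. Cyclin T1 may well rise with differentiation, so its ratio is a result in its own right and cannot serve as a loading check.

Let's keep the sixteen-channel layout, but capture with an immunoprecipitation-validated antibody against the CDK9 C terminus, paired with matched IgG beads. We should make the lysates with RNase-free DNase I plus RNase inhibitor in place of the general nuclease, starting afresh if any have already been digested. HEXIM1 and LARP7 falling together relative to CDK9, while BRD4 rises, would then support the proposed shift.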